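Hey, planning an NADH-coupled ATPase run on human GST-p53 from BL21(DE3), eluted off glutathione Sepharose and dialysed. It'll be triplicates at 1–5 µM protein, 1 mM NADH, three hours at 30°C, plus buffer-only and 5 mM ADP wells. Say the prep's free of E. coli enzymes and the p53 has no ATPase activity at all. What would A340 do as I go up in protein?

Your A340 falls when ADP lets pyruvate kinase make pyruvate, which lactate dehydrogenase then reduces at the expense of NADH. With no ATPase and no bacterial enzymes, adding protein supplies nothing to drive that chain. You'll still get a little drift from spontaneous ATP hydrolysis and NADH decay, and perhaps an initial dip from ADP in the ATP stock, but the buffer wells share those if they contain the full reaction mix.

The GST tag is worth a thought, since it rises in step with p53. To mislead you it would have to generate ADP or oxidise NADH, but it is a glutathione transferase with neither activity under these conditions. Residual glutathione should be minimal after dialysis, and even its oxidised form would need a reductase to consume the cofactor, which your premise excludes.

There are also the optics. At 1 mM, NADH gives an absorbance of about 6.2 per centimetre, or roughly 1.8 for 100 µL in a standard 96-well plate. That is usually readable, whereas 200 µL or a 1 cm cuvette could exceed the linear range and give a flat trace regardless of activity. Keep the path short. p53 can also aggregate over three hours at 30°C, but scattering would push the reading slightly upward and wouldn't mimic NADH consumption.

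So I'd expect A340 to stay high and nearly flat from 1 to 5 µM, with the same slow drift as buffer alone and no protein-dependent increase in the rate of decline. The blank-subtracted ATPase rate should be about zero throughout. Your 5 mM ADP wells should plunge to near background within minutes, possibly before the first read, provided phosphoenolpyruvate exceeds the NADH, confirming that the coupling system works.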